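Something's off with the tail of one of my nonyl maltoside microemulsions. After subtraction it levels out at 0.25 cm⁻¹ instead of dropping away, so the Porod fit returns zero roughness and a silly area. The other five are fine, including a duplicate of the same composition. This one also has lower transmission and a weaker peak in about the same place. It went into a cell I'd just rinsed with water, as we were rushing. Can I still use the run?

You can probably keep the peak position as a cross-check, but take the area from the duplicate. The likeliest cause is rinse water left in the cell. H2O adds incoherent background, lowers the transmission and reduces the contrast by diluting the D2O, which explains all three symptoms. Your subtraction then leaves a flat residue, and the fit compensates by driving the roughness to zero and inflating the area.

Refit with a free constant background, or get it from the slope of Iq⁴ against q⁴ at high q. Then overlay the corrected curve on the duplicate, allowing one scale factor. If they match through the peak and tail, the structure has survived and the spacing and correlation length are usable. You can then estimate the area from the Porod constant divided by the invariant, which cancels the unknown contrast, although it still needs the volume fractions and careful extrapolation. Don't use the nominal contrast. If the peak has shifted or broadened, the water has changed the sample itself and I'd drop the run.

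Do check that the amounts add up. Pure H2O gives roughly 1 cm⁻¹, so an extra 0.25 cm⁻¹ implies something like a fifth to a quarter of the sample volume, which is a lot for a rinse. That much added water should usually move the peak, so it may have been poorly mixed, or H2O may have replaced some D2O during preparation. Compare the transmission with the duplicate's to see whether it supports that amount, and confirm that the reduction used the right thickness, transmission and background files. Look for a meniscus too, if you still have the cell.

If there's beamtime, reload from the original vial into a dry cell. A normal curve pins it on the rinse, while the same plateau points to the vial. Otherwise, exclude the area and note why. Next time you're rushing, follow the water with ethanol and blow the cell dry with nitrogen.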